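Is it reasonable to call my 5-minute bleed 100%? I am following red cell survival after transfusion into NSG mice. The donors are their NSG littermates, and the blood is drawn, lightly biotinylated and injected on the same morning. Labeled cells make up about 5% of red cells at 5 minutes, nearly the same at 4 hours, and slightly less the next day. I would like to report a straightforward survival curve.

Yes, divide each labeled frequency by that mouse's 5-minute value and multiply by 100. That reference becomes misleading when human cells go into NSG mice, because some are sequestered within minutes. With leukocyte-enriched human whole blood, it lands at a low point, and subsequent readings tend to exceed 100%.

Your donors are littermates, however. Fresh, compatible mouse red cells mix into the circulation and stay there, without that cross-species trapping. Your first bleed fairly represents the delivered dose, and you can read the gentle decline as ordinary red cell removal.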